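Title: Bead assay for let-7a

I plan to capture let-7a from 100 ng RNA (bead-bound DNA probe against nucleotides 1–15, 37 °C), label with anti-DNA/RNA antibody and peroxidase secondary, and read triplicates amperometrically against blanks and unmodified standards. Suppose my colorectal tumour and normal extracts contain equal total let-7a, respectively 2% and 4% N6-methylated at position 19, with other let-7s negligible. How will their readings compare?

Calibration with unmodified standards assumes that native let-7a hybridises and binds antibody as the synthetic RNA does. N6-methyladenosine can weaken base pairing, so methylated molecules might be captured or labelled less efficiently. Here, however, the probe pairs with nucleotides 1–15, leaving position 19 in the single-stranded tail, four positions beyond the hybrid that the antibody recognises. Both forms therefore present the same duplex, and any indirect effect of the tail should be slight.

The methylated fractions also limit the possible error. Even if methylation abolished detection entirely, the tumour would give 98% of its full signal and the normal extract 96%. That gap of about 2% is below the rough 5–10% scatter typical of such assays, and the real effect should be far smaller.

A short probe could also capture related sequences, especially let-7 members differing only near the 3′ end. These are stated to be negligible, so they should not separate the samples.

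The tumour and normal extracts should give essentially the same blank-corrected current and the same calculated let-7a amount. The unmodified standards are appropriate, and the assay will report total let-7a without revealing the twofold difference in methylation.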